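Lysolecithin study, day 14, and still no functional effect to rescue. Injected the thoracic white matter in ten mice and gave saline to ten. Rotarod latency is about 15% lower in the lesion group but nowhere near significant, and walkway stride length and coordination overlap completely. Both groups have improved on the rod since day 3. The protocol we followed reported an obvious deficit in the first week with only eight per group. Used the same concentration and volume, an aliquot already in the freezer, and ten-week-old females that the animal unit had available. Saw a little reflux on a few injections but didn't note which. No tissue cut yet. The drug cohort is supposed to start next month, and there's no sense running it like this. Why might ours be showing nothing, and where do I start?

Most likely the lesion is too small and short-lived for these tests. Focal thoracic lysolecithin often causes little motor deficit, and young mice are already remyelinating by day 14. Rotarod learning masks it further, and ten per group reliably detects only large effects. The other candidates are poor delivery, through reflux or wrong depth, and a degraded or incompletely dissolved aliquot.

Start by cutting tissue now. Perfuse the lesion group and a few controls, stain serial sections with eriochrome cyanine or Luxol fast blue, and add Iba1 to reveal lesions that have partly repaired. Plot lesion size and position against each mouse's day 3 performance.

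Patchy or misplaced lesions point to delivery, so use a fine glass capillary, inject at about 0.1 microlitres per minute, wait three to five minutes before withdrawing and log reflux. Uniformly tiny lesions with correctly placed tracks suggest the reagent, so make it fresh and sonicate until clear. Good lesions mean the tests are the problem, so try an irregular ladder or tapered beam.

Before the drug cohort, pilot about six per group with fresh reagent, pretrained to plateau and tested on days 2, 4 and 7. Match the paper's strain, sex, age and target tract. If no clear deficit appears, make remyelination your primary endpoint, using oligodendrocyte counts and g-ratios.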